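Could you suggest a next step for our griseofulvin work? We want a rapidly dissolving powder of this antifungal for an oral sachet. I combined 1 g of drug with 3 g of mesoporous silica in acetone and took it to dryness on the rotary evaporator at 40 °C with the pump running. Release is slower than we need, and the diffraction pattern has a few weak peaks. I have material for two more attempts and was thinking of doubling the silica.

Keep your ratio and evaporate hotter first. For fenofibrate, cool vacuum evaporation leaves crystals and slows release considerably, often mattering more than solvent choice. Heat probably prevents crystallization while the drug enters the pores. This is unproven for griseofulvin, so use one attempt to repeat your current process as a control.

For the other, confirm heat stability, vent the evaporator and boil the acetone off at atmospheric pressure, about 56 °C. Start the pump only when no liquid remains, holding below 10 mbar for 30 minutes. Check residual solvent, then compare crystallinity and two-hour non-sink dissolution, both fresh and after storage.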